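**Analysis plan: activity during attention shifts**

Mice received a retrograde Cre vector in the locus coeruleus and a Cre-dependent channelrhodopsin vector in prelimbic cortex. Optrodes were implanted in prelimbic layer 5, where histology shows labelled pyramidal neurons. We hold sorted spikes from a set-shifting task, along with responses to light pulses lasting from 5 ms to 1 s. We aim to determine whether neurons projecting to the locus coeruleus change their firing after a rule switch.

Projection neurons will be identified by reliable, short-latency, low-jitter spikes after 5 ms pulses, with waveforms matching spontaneous spikes. Cutoffs will be fixed before task activity is examined.

Such criteria can discard genuine cells in locus coeruleus recordings with noradrenergic-only expression, where labelled neurons appear not to excite their neighbours. Reports on that vary, and anyone relying on it should verify it. Our electrodes, however, sit among cortical pyramidal cells, which excite one another. Delayed firing could be synaptic, so units responding only to long pulses will not qualify.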